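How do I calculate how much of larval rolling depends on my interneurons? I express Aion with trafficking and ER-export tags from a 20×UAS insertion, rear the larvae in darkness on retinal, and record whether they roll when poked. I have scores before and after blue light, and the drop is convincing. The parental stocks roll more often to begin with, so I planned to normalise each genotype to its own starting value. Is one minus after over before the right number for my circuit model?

That ratio is useful only if "before" represents a normal circuit, and yours may not. The tags make surface delivery more efficient, and tagged Aion driven from 20×UAS can depress nociception without activating light. Normalising hides this, so your model would describe an already impaired animal. A convincing light effect does not rule it out.

Exclude light leaks first. If the deficit remains, remake the line in 5×UAS pUAST-attB, without Syn21, at the same landing site. That strength can be enough to silence. Compare unilluminated, retinal-fed larvae with parental and no-retinal controls, and increase expression only if they match and inhibition is too weak.

Then apply 460 nm at 0.08 mW/cm² for 30 seconds. In separate larvae, confirm that suppression spans your assay and that 595 nm at 7 mW/cm² reverses it. Now calculate 1 − after/before, alongside identically handled controls. Silencing is usually partial, so this may understate the neurons' role.

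Evidence for the expression problem comes from just one circuit, so keep the old line for a direct comparison.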